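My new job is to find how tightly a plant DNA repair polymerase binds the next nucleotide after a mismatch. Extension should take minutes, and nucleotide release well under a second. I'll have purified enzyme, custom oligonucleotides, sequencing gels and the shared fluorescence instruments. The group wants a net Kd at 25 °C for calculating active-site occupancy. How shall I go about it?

The easy thing to observe is speed, but the quantity wanted is occupancy. To convert between them I'd have to dictate a mechanism, and any step I left out would be paid for by the fitted constants. I'm reminded of pollution accounting, where dropping gas combustion from the source list can inflate garbage burning with little change in fit, probably because the two emit some of the same marker compounds.

My incomplete list would be “nucleotide fills one site, then reacts”, and my vulnerable estimate the midpoint of single-turnover rates. With one other polymerase, that midpoint can run around four to thirteen times the net Kd, possibly because a second nucleotide binds weakly and speeds the reaction. I don't know that mine does this. If it does, I'd calculate too little occupancy.

I therefore can't equate midpoint with Kd merely because release is fast and the curve hyperbolic. I'll first seek a conformational label that leaves activity and fidelity intact. Then I'll titrate on a dideoxy primer with DNA in excess, run stopped-flow on blocked and normal primers, and fit those data alongside matched product time courses. Without a usable binding signal, I'll report only a Km.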